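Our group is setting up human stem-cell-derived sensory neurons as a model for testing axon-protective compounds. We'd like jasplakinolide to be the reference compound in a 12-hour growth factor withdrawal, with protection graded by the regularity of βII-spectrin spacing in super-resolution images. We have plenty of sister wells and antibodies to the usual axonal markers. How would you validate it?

The usual approach grades only stained segments, so it overlooks any axon length lacking spectrin. In embryonic mouse DRG cultures deprived of NGF, 10 µM jasplakinolide leaves such gaps despite preserving periodicity. Your human neurons may or may not share this response. Expose healthy sister wells to drug or vehicle for the full treatment time, and stain βII-spectrin and βIII-tubulin. Pick distal axons from tubulin alone, then calculate the fraction of their length carrying spectrin. If the drug reduces it, grade protection on both coverage and periodicity, each against matched vehicle wells.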